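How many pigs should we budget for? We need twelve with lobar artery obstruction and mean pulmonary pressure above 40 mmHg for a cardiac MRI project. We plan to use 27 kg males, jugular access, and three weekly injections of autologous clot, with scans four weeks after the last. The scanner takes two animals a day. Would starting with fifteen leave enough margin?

Best answer: Your count assumes that something the body can dismantle will still be there a month later. Whenever a lasting lesion depends on removable material, clearance works against you between doses and throughout follow-up.

Here the material is clot, which pig lungs dissolve. Pressure may climb impressively during injection, but expect it usually to be under 40 mmHg by scanning day. Most of your fifteen could miss the entry criterion, and a larger order would mostly add ineligible animals. Beads persist but settle peripherally, and supplementing them with short silk gives only mild hypertension.

Change the material before doing the arithmetic. Long silk by itself plugs the main and lobar arteries durably, probably because it tangles, with no clot, beads or drugs. Cut sterile size 0 silk to 15 cm and flush in one strand at a time with saline, expecting 15–30 per session. Treat left, right, then left at weekly intervals, keeping the right cranial lobe open. Stop once mean pulmonary pressure passes 40, 45 and 50 mmHg in the respective sessions, or earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete occlusion. Four weeks on, expect about 50 mmHg.

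Acute right ventricular failure can still kill roughly one animal in four or five, though that estimate is thin. Budget provisionally for seventeen, with 90 long strands for each.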